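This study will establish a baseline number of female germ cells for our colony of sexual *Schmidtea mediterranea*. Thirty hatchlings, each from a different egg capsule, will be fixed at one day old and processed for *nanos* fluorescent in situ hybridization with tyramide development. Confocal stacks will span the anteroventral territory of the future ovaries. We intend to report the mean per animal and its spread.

**Markers.** All animals will also be stained for *piwi-1*, a germ cell and neoblast transcript. Only about two in five *nanos*-positive cells in this territory show it on day one. The others most likely do not belong to the germline, and including them would raise the baseline roughly 2.5-fold.

**Preliminary check.** We will first measure overlap in several additional hatchlings of the same age. A specimen will be scored only if neoblasts at the counting depth show distinct *piwi-1*, since a failed stain would otherwise pass for absent expression.

**Scoring.** Each channel will be judged separately, and each *nanos*-positive cell then classed as double-positive or *nanos*-only. The germline marker *klf4l* will be neither a replacement nor an added requirement, as close to half of the female double positives lack it.

**Reporting.** Both classes will be retained for every animal, allowing reanalysis should some *nanos*-only cells turn out to be immature germ cells. If the check shows many cells without *piwi-1*, we will adopt the double-positive mean and standard deviation as our working baseline and tabulate the rest as unidentified.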